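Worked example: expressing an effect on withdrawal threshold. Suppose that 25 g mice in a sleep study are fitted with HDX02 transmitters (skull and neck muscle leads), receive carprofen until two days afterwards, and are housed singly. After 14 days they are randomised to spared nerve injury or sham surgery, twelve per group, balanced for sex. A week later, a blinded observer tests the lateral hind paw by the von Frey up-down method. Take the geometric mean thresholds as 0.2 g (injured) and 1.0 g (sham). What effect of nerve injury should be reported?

Von Frey filaments are spaced roughly logarithmically, and the thresholds are given as geometric means, so the natural measure of effect is a ratio.

Before calculating it, we might ask whether the transmitter or its implantation has altered paw sensitivity. Both groups carry the same device, and they were randomised after implantation, so any general shift is shared. To distort the comparison, the implant would have to change the response to nerve injury itself, or push thresholds to the limit of the filament range. There is little reason to expect either. The leads are at the head and neck, far from the sural territory being tested, and testing comes 21 days after implantation and 19 days after the last carprofen. The sham threshold of 1.0 g is also an ordinary value for a mouse, with ample room to fall. The sham group is therefore the right reference.

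The ratio of injured to sham is 0.2 / 1.0 = 0.20, equivalent to a difference of −0.70 in log10 threshold. For a confidence interval, analyse the individual log thresholds, with twelve mice per group and sex as a factor, and back-transform the limits. The two means alone cannot supply that interval.

Report that spared nerve injury lowered the withdrawal threshold by 80% relative to sham one week after surgery, a fivefold fall from 1.0 g to 0.2 g, indicating marked mechanical hypersensitivity.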